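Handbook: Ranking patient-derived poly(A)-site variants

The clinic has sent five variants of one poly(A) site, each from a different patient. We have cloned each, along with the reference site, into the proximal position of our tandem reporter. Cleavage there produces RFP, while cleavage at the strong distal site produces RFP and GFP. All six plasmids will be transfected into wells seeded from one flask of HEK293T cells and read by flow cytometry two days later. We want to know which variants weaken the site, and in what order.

Transient transfection is suitable here. It becomes unreliable when the question is whether cell lines differ, because free plasmid can mask a difference that piggyBac integration reveals. In this job the patients contribute only the cloned sites, and every construct enters the same HEK293T background. There is no difference between lines to mask, so proceed as planned.

1. Verify that the promoter, distal site and spacing match across constructs. A longer gap between sites favours proximal cleavage and could be mistaken for a stronger site.
2. Include a construct with no proximal site, which sets the baseline ratio. Add untransfected and single-colour wells for gating and compensation.
3. Transfect equal amounts of DNA at equal cell density, with every construct on each plate. This keeps handling differences from tracking with the variant.
4. Repeat on three separate days. Independent transfections are the replicates, since cells in one well share their handling.
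5. Read at about 48 hours. On first use, sample between 24 and 72 hours to make sure that the ratio has settled.
6. Gate on RFP-positive cells, because both isoforms make RFP. Confirm that GFP is above background, as strong proximal sites leave little long transcript and can be hard to tell apart.
7. Calculate median log2(RFP/GFP) for each well and subtract the baseline construct's value from the same day. This removes the part of the ratio that does not come from proximal cleavage.
8. Order the variants by mean corrected value. Those below the reference weaken the site. Show the spread across days, and leave variants unranked against each other when their differences fall within it.

Report the result as relative site strength in HEK293T. A clean ranking answers the clinic's question, although it would not qualify this assay for a later comparison between the patients' own cell lines.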